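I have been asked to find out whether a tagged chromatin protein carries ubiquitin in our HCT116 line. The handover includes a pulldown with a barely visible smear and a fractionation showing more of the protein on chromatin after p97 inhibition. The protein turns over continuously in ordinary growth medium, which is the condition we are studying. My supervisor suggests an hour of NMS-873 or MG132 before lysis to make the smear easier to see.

Could that hour work against me? It can when the modification comes in a sudden burst after the drug, as with DDB2 after UV. Either inhibitor probably ties up free ubiquitin before the stimulus arrives, and the target may then build up on chromatin with less ubiquitin attached.

My experiment has no stimulus, though. If ubiquitin drives this steady turnover, conjugates are already being made and removed when the drug goes in. Blocking removal is the usual way to enrich them, so I will follow the suggestion.

1. I will treat matched dishes for one hour with vehicle, 10 µM NMS-873 or 50 µM MG132. Untagged cells will show what sticks to the beads regardless of my protein.

2. I will lyse in hot SDS to stop deubiquitylases and separate the target from its partners. After dilution, I will digest with nuclease to recover the material on chromatin.

3. I will pull down the tag and blot for both ubiquitin and the target, keeping exposures below saturation.

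4. I will divide each smear by the target recovered in that lane and express the result relative to vehicle. This matters because blocking turnover can raise the amount of protein as well as its modification.

5. I will repeat the experiment with independent cultures before drawing a conclusion.

Experience with these drugs differs among labs, so enrichment needs confirming in any given line, and my vehicle lane already provides that check. A reproducible smear that survives denaturation and is absent from untagged cells will support ubiquitylation. The fractionation alone could not have told me that. I can seed the dishes today.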